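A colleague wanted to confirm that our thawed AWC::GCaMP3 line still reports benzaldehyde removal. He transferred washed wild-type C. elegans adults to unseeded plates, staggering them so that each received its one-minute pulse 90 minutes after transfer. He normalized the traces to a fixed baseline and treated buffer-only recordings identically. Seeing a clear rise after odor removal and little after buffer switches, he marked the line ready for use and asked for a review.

His conclusion is sound. The handling detail I look for in AWC recordings is the time since the animals last had food. Wild-type adults imaged directly from a lawn can show no detectable response to the end of a one-minute pulse, making a good reporter line appear broken. Reports of this vary among laboratories, so anyone planning to image fed worms should check them alongside starved ones.

These animals were on unseeded plates, and every one had been away from food for 90 minutes at stimulation. Suppression by recent feeding is therefore not a concern, and the ordinary interpretation applies.

The analysis is also appropriate. He used ΔF/F₀ = (F − F₀)/F₀ with a consistent baseline window, and his buffer recordings account for noise, switching artifacts and spontaneous activity in similarly handled worms. A rise beyond those controls shows that the line reports odor removal.

He should file the mean trace and individual peaks with his protocol and release the line. No repeat is needed.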